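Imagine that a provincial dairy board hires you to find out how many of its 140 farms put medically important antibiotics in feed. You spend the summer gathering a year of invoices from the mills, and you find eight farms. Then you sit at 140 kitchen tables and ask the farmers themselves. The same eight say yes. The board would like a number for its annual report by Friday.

What you can tell them on Friday is "at least eight." Think about a farmer whose calves start coughing in February. The veterinarian sells her a bag of premix, and she stirs it into the grain for a week. No mill ever bills her. By summer she has forgotten it, or never thought of it as medicated feed. Both your sources record her as a nonuser, and they agree perfectly.

To find her, ask every practice serving these farms for its sales records and prescriptions, including handwritten ones and older ones still valid. Trace each prescription to a mill delivery, a clinic sale or no purchase. Then trace deliveries backward, because some will lack a prescription. Count every farm with a purchase or reported use anywhere, and list unfilled prescriptions separately.

How much could this matter? You might be missing around half the users. The evidence for that fraction is thin, so please don't just double your eight. The clinics' books will tell you how large the gap is in your province.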